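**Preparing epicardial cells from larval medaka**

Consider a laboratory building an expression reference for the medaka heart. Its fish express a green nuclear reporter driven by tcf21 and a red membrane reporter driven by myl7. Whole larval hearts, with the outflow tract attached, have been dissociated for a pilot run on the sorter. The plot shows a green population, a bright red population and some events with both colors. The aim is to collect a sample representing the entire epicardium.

Find out where the two-color cells lie before rejecting them as doublets. In zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX at 96 hours post fertilization, a subset of ventricular epicardial cells is weakly red. A red-negative gate depletes them and probably over-represents the outflow tract. That evidence covers one reporter pair at one stage, so medaka must be examined directly.

1. Set boundaries using nonfluorescent, green-only and red-only hearts. Display red intensity for every live, green singlet.

2. Image intact hearts at the stage to be sorted, using confocal settings that reveal dim red signal. This step decides the gate. Work through individual optical sections to separate epicardium from adjacent muscle, and count single-positive and double-positive cells on the ventricle and outflow tract.

3. If the double-positive cells are epicardial, include them or give them their own tube. If epicardial cells lack red signal, use the strict gate. In either case, collect cardiomyocytes as red-positive and green-negative.

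4. Calculate what exclusion would cost. With V ventricular cells, O outflow tract cells and a fraction f of ventricular cells rejected, the outflow tract share changes from O/(O+V) to O/[O+(1−f)V], assuming equal recovery. Hypothetically, with O = 20, V = 80 and f = 0.5, it would rise from a fifth to a third.

5. Compare the double-positive fractions obtained by sorting and imaging. Because true doublets remain possible, confirm enrichment of epicardial genes and depletion of sarcomeric transcripts relative to cardiomyocytes. The zebrafish markers are postnb, wt1a and aldh1a2, and their medaka counterparts need verifying. Markers shared by both regions cannot show whether the sample is regionally balanced.

6. Report the gate and the regions sampled. An inclusive gate retains the outflow tract, as this reference requires. For a sample without it, cut that region away before dissociation.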